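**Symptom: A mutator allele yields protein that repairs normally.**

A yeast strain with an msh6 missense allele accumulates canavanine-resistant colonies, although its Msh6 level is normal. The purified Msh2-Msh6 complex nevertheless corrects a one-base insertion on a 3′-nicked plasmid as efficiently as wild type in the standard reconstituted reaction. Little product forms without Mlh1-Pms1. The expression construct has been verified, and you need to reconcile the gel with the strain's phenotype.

Most people first repeat the reaction with a new preparation and add an endonuclease-dead control. Both checks can come out perfectly while the defect stays hidden. Ordinary 100 mM KCl can allow a poor activator of Mlh1-Pms1 to support full, endonuclease-dependent repair, even though it falters at 140 mM.

**Remedy: Vary total salt, and match it between repair and nicking.**

1. Audit the recipe. At each stage, total salt equals the sum of concentration times volume for all additions, divided by reaction volume. Include every protein's storage buffer and correct differences among tubes.
2. Preserve dependence on Mlh1-Pms1 by keeping Exo1 low, initially around 0.2 nM for 5 nM plasmid. Reduce it if the omission control shows much product.
3. Assemble plasmid, Msh2-Msh6, Mlh1-Pms1, PCNA and RFC with ATP, 4–5 mM magnesium and 0.5 mM manganese. Allow ten minutes at 30 °C before completing the reaction.
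4. Run both complexes side by side at totals of 100 and 140 mM KCl. The upper condition must leave wild-type repair intact, so lower it just enough if necessary.
5. Repeat both conditions without Exo1, RPA and polymerase. Detect incision at thirty minutes by denaturing electrophoresis and a probe for the nicked strand, since two hours of repair may let a slow mutant catch up.
6. From three or more experiments, tabulate (mutant − background)/(wild type − background) against KCl for each assay.

**Interpretation:** Relative activity that declines with increasing KCl reveals a salt-sensitive defect. If the mutant passes one assay and fails the other, make the first saltier and the second less salty, and confirm that the results switch.

**If nothing changes:** Do not dismiss the phenotype. Masking is sparsely documented, and 140 mM is no universal cutoff, so explore the range your wild type tolerates. The allele may also disrupt something, such as sliding-clamp formation, that cells need but the nicking reaction does not.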